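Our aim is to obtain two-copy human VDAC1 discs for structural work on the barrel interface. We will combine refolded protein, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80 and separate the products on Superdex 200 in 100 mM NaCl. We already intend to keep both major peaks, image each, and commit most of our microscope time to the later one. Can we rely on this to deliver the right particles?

Yes. With this protein, recipe and column, discs containing two barrels elute after those containing one, so the later peak is the correct target. The reason for that order remains unsettled, but the choice of fractions does not depend on it.

The two pools will be frozen and processed independently, leaving out fractions from the valley between them. Each will be reconstructed by single-particle cryo-EM to about 7 Å, which is enough to tell one barrel from two. We expect the later pool to show oval discs with the scaffold touching both barrels.

Reported copy numbers will come from those maps. Agreement with another scaffold's elution volume will not count as evidence, since cMSP1D1ΔH5 discs carrying mostly one barrel run at approximately the same position as our target.

The expected order applies to the stated conditions, and any change of lipid, ratio, buffer or column will require a fresh count before pooling. We will therefore hold the recipe fixed and give the main data collection to the later peak.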